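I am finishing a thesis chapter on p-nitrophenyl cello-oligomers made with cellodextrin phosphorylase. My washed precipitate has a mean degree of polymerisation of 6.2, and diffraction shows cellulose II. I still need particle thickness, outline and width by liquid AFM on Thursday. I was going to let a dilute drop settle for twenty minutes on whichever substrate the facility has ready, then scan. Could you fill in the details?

Ask specifically for mica. If they hand you graphite, you are likely to see soft, round patches with line artefacts instead of rigid sheets. The patches would still be about the right height, making it easy to put an unreliable shape into your thesis.

Begin on Wednesday, since your quick, dilute deposition is untested and overnight drying is known to work. Cleave 1 cm² of mica, leave it untreated, and coat it with 60 µL of your product at 4 mg/mL in water. Give it 16 hours in air at room temperature.

On Thursday, rinse with deionised water and gently blow away drops with carbon dioxide. Edge the mica with nail polish, wait until it sets, and pipette on 220 µL of 50 mM sodium acetate, pH 5.0. Use light tapping with a 0.25 N/m cantilever and 5 nm tip.

Profile each free-lying sheet several times, expecting roughly 4 nm. The evidence here is modest, so verify outlines by retrace and rescanning. Caption them as mica-bound, dried and rehydrated.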